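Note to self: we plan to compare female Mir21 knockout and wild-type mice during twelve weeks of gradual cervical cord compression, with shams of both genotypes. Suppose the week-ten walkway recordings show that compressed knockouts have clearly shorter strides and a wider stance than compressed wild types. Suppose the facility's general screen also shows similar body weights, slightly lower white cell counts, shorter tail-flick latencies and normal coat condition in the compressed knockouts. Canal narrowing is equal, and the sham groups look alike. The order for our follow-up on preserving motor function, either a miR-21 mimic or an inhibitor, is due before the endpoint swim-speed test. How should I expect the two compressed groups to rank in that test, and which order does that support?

Equal canal narrowing argues against a difference in the insult, and similar shams argue against an inborn gait defect. Body weights match, so size is unlikely to explain the strides. Normal coats and only slightly lower white counts give little reason to suspect general illness.

The tempting reading is that knockouts have worse motor damage, will swim more slowly, and call for a mimic. But stride and stance earned their place as motor measures in animals whose walking is limited by weakness or incoordination. That interpretation assumes that loading the paws is equally comfortable in both groups.

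The shorter tail-flick latencies put that in doubt. Compressed knockouts appear more sensitive to noxious stimulation, and a mouse in pain can take short, wide, guarded steps with good motor pathways. Tail flick is a spinal reflex, so its quickening could instead reflect lost descending inhibition from a worse injury. I can't exclude that, but it leaves the walkway unable to settle the ranking. Swimming removes most paw loading and should reveal motor capacity with much less guarding.

The direction then has to come from the biology. Slow compression produces sustained poor perfusion and microglial activation, and miR-21 can help maintain that inflammatory response. It also has cell survival effects, which favour a mimic, though I would expect those to count for more after sudden trauma than across twelve weeks of smouldering damage. On balance, deletion should spare motor tissue, even if it worsens sensory symptoms.

I expect the compressed knockouts to swim faster than the compressed wild types despite their poorer gait, and I would order the inhibitor. My confidence is modest, roughly two chances in three, because both the guarding and the protection are inferred. I would read the swim result before dosing any animals, and include paw sensitivity testing in the follow-up, since preserved movement might come at the cost of more pain.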